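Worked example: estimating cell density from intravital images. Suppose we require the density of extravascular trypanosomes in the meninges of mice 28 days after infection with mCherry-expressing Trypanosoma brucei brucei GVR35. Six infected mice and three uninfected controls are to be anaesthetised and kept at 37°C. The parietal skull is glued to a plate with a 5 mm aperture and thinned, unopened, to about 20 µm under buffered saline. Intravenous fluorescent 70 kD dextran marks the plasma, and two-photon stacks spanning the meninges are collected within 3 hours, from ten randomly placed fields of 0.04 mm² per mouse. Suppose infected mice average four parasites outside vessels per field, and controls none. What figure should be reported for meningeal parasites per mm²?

I start with four parasites in 0.04 mm², which is 100 per mm². Each stack spans the meninges, so I need no depth correction.

Could thinning have torn vessels and spilled those parasites from the blood? Uninfected controls cannot tell me, so I need to size this up. At a rough parasitaemia of 10⁷ per ml, 100 parasites would require 10 nl of blood per mm², a layer 10 µm deep across the window. Even at tenfold higher parasitaemia, each would arrive with about a hundred red cells. Such bleeding should be conspicuous, with dextran pooling at any continuing leak. The skull also stays unopened, and three hours is too short for much multiplication, so surgery is an unlikely source of this many parasites.

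I also wonder whether a moving trypanosome could be counted twice as the stack is collected. With only four per field, I should usually be able to distinguish individuals, and movement causes misses as well as duplicates, so I expect little net bias.

I would report about 100 extravascular trypanosomes per mm² of parietal meninges at day 28, with none detected in controls. That rests on roughly 240 parasites, with the uncertainty taken from the six mouse means.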